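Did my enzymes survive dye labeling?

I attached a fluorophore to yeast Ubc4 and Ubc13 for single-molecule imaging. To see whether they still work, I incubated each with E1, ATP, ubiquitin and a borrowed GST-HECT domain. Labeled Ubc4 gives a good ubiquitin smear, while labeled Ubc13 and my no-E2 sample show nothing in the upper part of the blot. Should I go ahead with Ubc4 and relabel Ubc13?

You can't make either decision yet. Your blank shows that the Ubc4 preparation is needed, but it might be helping without carrying ubiquitin. Shortened GST-HUWE1 can smear with a variant lacking the catalytic cysteine and still give a clean blank. That rests on scant evidence, so find out whether your domain does likewise.

Label and purify an active-site cysteine-to-alanine Ubc4 in the same way, confirm that it is folded and cannot load, and run it at the same concentration. If it also smears, this assay cannot vouch for your enzyme, and I would compare both proteins using a compatible RING ligase.

Also give each labeled E2 up to ten minutes with just E1, ubiquitin and Mg-ATP. On a nonreducing gel, some should move up about 8.5 kDa, and reductant should reverse that. Proceed once you have both this shift and cysteine-dependent products.

Leave Mms2 out of the Ubc13 loading test, but try ligase reactions with and without it. Before relabeling, look for monoubiquitinated protein and free chains, especially di-ubiquitin around 17 kDa.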